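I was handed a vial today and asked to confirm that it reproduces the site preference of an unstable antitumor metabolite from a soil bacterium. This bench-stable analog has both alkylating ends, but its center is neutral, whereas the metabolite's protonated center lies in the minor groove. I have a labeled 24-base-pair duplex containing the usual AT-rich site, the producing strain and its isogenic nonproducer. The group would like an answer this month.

My first impulse is to run that duplex and expect a somewhat weaker band. But what was the center doing? It probably attracted the metabolite to the electronegative AT-rich groove, and it probably clashed with guanine amino groups too. Removing it hurts the usual site while helping its competitors. The leftover scaffold has preferences of its own, so the order could flip. A faint band might make me discard a perfectly reactive compound.

Above all, then, I need sites the metabolite refuses. I will order matched duplexes with single and double GC replacements at the center, the reacting positions and the flanks. One replacement might be tolerated where two are not. Each duplex gets just one candidate site so that overlaps cannot boost its yield.

The whole set will meet the analog, the producer and the nonproducer, at the same pH if I can manage it. I will find each agent's best substrate and reduce exposure until that reaction is below saturation. From denaturing gels, I will calculate crosslinked/(crosslinked + uncrosslinked) intensity. I cannot equate a culture's dose with a vial's, so I will rank within each agent.

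An absent crosslink could still conceal attachment to one strand. I will therefore heat the samples to depurinate them, cleave with piperidine and identify the fragments by mass spectrometry. I also want the intact crosslinked duplex's mass gain to fit the proposed adduct, although isomers will look identical.

I will sign off only if the order and reacting bases match, with the same sites rejected. I should not promise a flip, since support is sparse and the structural argument explains tolerating GC better than preferring it. If I see one, I will examine pH and cyclized material in the vial before blaming the center alone.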